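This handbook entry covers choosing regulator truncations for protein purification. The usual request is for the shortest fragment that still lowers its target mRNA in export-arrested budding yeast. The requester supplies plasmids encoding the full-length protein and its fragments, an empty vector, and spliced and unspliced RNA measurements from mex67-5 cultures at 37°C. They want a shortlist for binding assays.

1. Measure the fragments in mex67-5 rrp6Δ before shortlisting, unless the blocked empty-vector control already has abundant spliced RNA. The nuclear exosome can deplete retained mRNA so far that active and inactive fragments look alike.

2. Run wild type and both single mutants in parallel to separate the effects of each mutation.

3. Grow selectively at 25°C, take an early-log baseline and shift half to 37°C. Pilot empty vector at 15, 30, 60 and 120 minutes. Choose the first time with little old mRNA and enough spliced signal to reveal a severalfold decrease, because waiting longer can erase that signal.

4. Test the system on your target, since experience differs between labs and the benefit is not universal. Removing Rrp6 should raise the blocked control, full-length regulator should lower it, and in situ hybridisation should confirm retention.

5. Score each fragment as 1 − S(fragment)/S(empty vector), using matched, SCR1-normalised spliced RNA. Avoid relying on spliced-to-unspliced ratios, because decay affects both forms.

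6. Shortlist the smallest fragments that approach full-length activity, comparing baseline scores too, since repression may predate the block.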